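Washed red cells sitting in warm saline can leak enough haemoglobin to tint the liquid. Adding protein often reduces the leak, probably by coating membranes and plastic. So when you test a mildly damaging protein and subtract the saline well, you may subtract too much and pronounce the protein harmless.

Now consider PIR3.5, a compound used as the inactive control for the kinase inhibitor IPA-3. Many leukaemia lines tolerate it fairly well, yet in some it kills more than the inhibitor does. Nobody knows why. The chemistry differs, but both yardsticks cause the very injury they are meant to help measure.

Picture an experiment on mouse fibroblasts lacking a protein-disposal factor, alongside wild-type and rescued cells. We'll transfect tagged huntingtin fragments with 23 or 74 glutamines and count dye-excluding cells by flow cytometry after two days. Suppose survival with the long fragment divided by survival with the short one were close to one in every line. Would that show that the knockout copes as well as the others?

Everything rests on a comparison between two treatments, and two equal injuries give the same ratio as no injury at all. The short fragment stands where the saline stood, and as with PIR3.5, its safety in one line tells us little about the next. If both fragments killed a quarter of the knockout cells and spared the other lines, every ratio would be one. We would miss the weakness and its correction together.

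Non-expanded huntingtin really can kill proteostasis-deficient fibroblasts selectively, so that result would leave the question open. Although a bland protein makes a good blank for red cells, here expressing any protein may be a burden. Include wells with reagent but no DNA for each line, and look at their raw viability first. Then express tag alone, short fragment and long fragment as fractions of that line's reagent-only survival. Compare those values across knockout, wild type and rescue before you divide one construct by another.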